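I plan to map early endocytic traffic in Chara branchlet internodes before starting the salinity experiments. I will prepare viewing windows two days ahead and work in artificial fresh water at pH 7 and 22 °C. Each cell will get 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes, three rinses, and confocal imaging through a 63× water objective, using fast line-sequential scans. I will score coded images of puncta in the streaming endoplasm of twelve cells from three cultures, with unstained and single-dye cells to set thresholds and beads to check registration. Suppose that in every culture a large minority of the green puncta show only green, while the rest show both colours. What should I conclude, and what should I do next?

A vesicle that takes in external fluid must also take in plasma membrane, so green without red does not by itself show me a separate uptake route. Agreement across three cultures makes chance unlikely, but a labelling bias would repeat just as faithfully.

Streaming should displace puncta very little between line-sequential scans, and the beads cover registration. Autofluorescence and bleed-through are handled by my unstained and single-dye cells. Two days of recovery makes wound uptake at the windows less likely, and wound vesicles should carry membrane dye anyway.

Unequal detection is harder to dismiss. A vesicle holding 2 mM Alexa may be visible while its FM4-64 falls below a threshold set against red chloroplast background. The anionic Alexa is also in 200-fold excess over the cationic FM4-64, so association in the mixture could reduce membrane labelling. Even without that, the negatively charged wall may delay FM4-64, letting the first vesicles of a ten-minute pulse form from poorly stained membrane, particularly within charasome folds. I cannot tell how large these effects are. Real sorting is plausible too, since membrane can recycle while fluid stays behind, although I would expect some red to remain. Staining the membrane first should largely remove a delivery artefact, whereas sorting should survive it.

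For now I will conclude only that these puncta contain fluid marker without detectable FM4-64. Before starting the salinity work, I will give cells from the same cultures FM4-64 alone for ten minutes ahead of the usual mixed pulse, and compare them with cells on the original protocol at identical settings. If the green-only class collapses, I will attribute it to inadequate membrane labelling and keep the prelabelling step. If it persists beside brightly red endosomes, sorting after uptake becomes my working explanation, still short of evidence for a second entry route.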